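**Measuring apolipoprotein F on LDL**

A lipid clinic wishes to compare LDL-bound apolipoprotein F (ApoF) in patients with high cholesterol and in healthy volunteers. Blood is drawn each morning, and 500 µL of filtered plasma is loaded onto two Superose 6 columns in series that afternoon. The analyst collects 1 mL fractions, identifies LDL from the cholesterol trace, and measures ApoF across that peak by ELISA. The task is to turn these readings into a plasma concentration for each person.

The calculation depends on the sample's history. Over many months at −80°C, ApoF leaves LDL and forms a separate peak at about 96 kDa, which must then be added to the LDL peak. These samples, however, reach the column on the day of collection. They have had no frozen storage, so the LDL fractions give the answer directly.

Multiply the ApoF concentration in each LDL fraction by that fraction's volume. Add the amounts across the entire peak and divide by the 0.5 mL of plasma loaded. Do not include the HDL-associated complex at 470 kDa, which is a separate pool of ApoF. A value near 1 µg/mL is a rough guide for a person with normal lipids.

Patients with high cholesterol often have more LDL particles, so a higher concentration need not mean that each particle carries more ApoF. To distinguish these possibilities, measure apoB over the same complete peak and divide moles of ApoF by moles of apoB. Both results are reported as direct measurements, with no storage correction.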